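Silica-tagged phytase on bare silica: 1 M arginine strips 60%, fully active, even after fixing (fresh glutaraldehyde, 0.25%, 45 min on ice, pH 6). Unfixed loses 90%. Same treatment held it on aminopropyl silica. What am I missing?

Your fixation is probably far too mild for bare silica. Glutaraldehyde reacts mainly with amines, so on aminopropyl silica a little is enough to tie the enzyme's lysines to the surface, while on bare silica it must join protein to protein in a network. At 0.25% on ice, few of those links form, so the tag remains your main anchor, and arginine competes it off. The drop from 90% to 60% loss probably reflects crosslinked clusters that hold on through several tags at once. Your aminopropyl result shows that the reagent works.

Try more glutaraldehyde first, since a short, cold fix can need around 10%. Compare 0.5%, 3% and 10% for 90 minutes at 4 °C, pH 6, and take the lowest that stops elution while preserving activity. The right level for phytase on silica is uncertain, and high concentrations can inactivate fragile enzymes and clump the particles.

The other simple fix is to use aminopropyl silica. To convert your own, treat it with 2% aminopropyltriethoxysilane (APTES) in 95% ethanol for two hours, rinse well, and cure at 110 °C for an hour. Then load and fix at your original 0.25%. Expect less tag-directed orientation and selectivity, so use purified enzyme and compare activity per milligram bound.

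If the silica must stay bare and stronger fixation fails, give the network extra amines. Load near saturation, add about 1 mg/mL branched polyethyleneimine for 30 minutes, rinse, and fix with 0.25 to 0.5% glutaraldehyde for an hour at room temperature, at pH 7 if your phytase tolerates it. This helps particularly with glycosylated fungal phytases, whose lysines can be hard to reach. Polyethyleneimine can displace the tag and bind phytate, so check the rinse for enzyme and recheck the kinetics.

To confirm, run the arginine eluate on SDS-PAGE after desalting. Mostly monomer means little crosslinking between molecules, whereas a ladder or smear means clusters formed but came off anyway. Repeat the arginine challenge on each new preparation, assaying both beads and supernatant. Use MES or HEPES throughout, since Tris consumes glutaraldehyde and residual phosphate raises your assay blank.

Finally, 1 M arginine is a deliberate eluent for these tags. Test retention in your real working solution with phytate present, because if the enzyme stays put there, your current preparation may be good enough.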